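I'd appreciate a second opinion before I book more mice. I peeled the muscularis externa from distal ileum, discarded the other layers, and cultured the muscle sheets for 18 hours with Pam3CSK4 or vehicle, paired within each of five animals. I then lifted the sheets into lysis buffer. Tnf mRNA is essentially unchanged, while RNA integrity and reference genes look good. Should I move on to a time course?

Yes, a time course is the right next step. With full-thickness ileum, I would first ask for the material in the medium, because villi shed overnight can carry a response that the remaining wall lacks. Your cultures contained only muscularis, so they had no villi to lose, and lifting out the sheets was the correct harvest.

Tnf mRNA often rises early and subsides. Prepare treated and vehicle sheets from each mouse for collection at about 1, 3 and 6 hours, and repeat the 18-hour point. Each time needs its own vehicle control, because peeling can itself induce inflammatory genes. Alongside them, test the same Pam3CSK4 stock on macrophages known to respond.

Lyse the sheets as before. Calculate ΔCq = Cq(Tnf) − Cq(reference), then 2^−(treated ΔCq − vehicle ΔCq) at each time, with animals as replicates. If the macrophages also fail to respond, replace the stock. Meanwhile, your present result stands as no detectable Tnf change in muscularis at 18 hours.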